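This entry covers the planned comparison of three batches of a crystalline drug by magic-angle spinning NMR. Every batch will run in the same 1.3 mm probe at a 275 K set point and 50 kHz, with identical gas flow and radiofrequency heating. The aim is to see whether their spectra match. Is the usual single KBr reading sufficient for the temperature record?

1. Take the usual reading. KBr T1 and shift temperatures can differ by about 10 K in a 1.3 mm probe at 700 MHz, but these batches share their conditions, so any calibration error affects them equally.
2. Equilibrate each rotor and hold the settings fixed, because the comparison relies on matching conditions.
3. Log which thermometer you used. Results differ between labs, so any later work on temperature slopes should check both on this probe.
4. Compare the spectra directly, since judging a match requires no further calibration.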